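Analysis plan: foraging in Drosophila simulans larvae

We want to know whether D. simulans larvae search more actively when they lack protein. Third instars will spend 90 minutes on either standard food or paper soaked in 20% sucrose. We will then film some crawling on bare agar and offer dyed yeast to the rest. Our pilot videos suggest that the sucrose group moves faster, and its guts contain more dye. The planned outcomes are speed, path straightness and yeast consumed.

Speed and yeast intake will be explained separately, because the treatment can create two needs. At 200 g/L divided by 342 g/mol, the sucrose is 0.58 M, enough to draw water from a larva. In D. melanogaster, this exposure roughly doubles drinking, and 15 minutes on plain water restores normal crawling without any protein. Extra yeast in the gut therefore cannot tell us why an animal is fast. We must check whether D. simulans responds likewise.

1. We will hold larvae for 90 minutes on standard food, sucrose alone or water-soaked paper. Both deprived groups will probably crawl faster and straighter, so tracks alone will not identify the need. Exposures will stay well below five hours, beyond which this sucrose concentration starts killing larvae.

2. We will measure water intake and yeast intake in separate batches. We expect more yeast eating in both deprived groups, but more drinking only after sucrose. Standard food is unsuitable for testing appetite, since sucrose-fed larvae lose interest in sugar.

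3. The deciding comparison will be among fed larvae, larvae left on sucrose and larvae moved from sucrose to water for 15 minutes. We will remeasure both speed and yeast intake. Recovery of an outcome points to water balance, while a remaining difference may be nutritional. Rinses will be brief and identical, because soaking could erase the effect. Starved larvae will receive 15 minutes of food, which should restore their crawling.

4. We will add 20% sucrose to complete food. Normal yeast intake on this diet would tie the appetite to missing protein.

5. We will test sucralose at similar osmolarity. Faster crawling would count only as support, since these larvae also starve.

Any dehydration will be described as inferred, with contributions from raised hemolymph glucose or hunger left open. Until these controls are done, we will report that the pilot's faster crawling may reflect thirst, protein hunger or both, and present yeast intake separately as evidence of protein appetite.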